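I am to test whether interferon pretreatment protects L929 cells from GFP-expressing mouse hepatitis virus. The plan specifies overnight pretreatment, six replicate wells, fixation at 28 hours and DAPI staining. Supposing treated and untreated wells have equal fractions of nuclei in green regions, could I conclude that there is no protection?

My evidence of infection would come from cells that the infection kills. Failing cells often lose their identifying signals. I recall that synuclein deposits in dying mouse brain cells can lack their usual phosphate marker, for unknown reasons, so requiring it hides deaths.

My marker is GFP, and 28 hours is past its peak. Untreated wells that are 60% infected, half of it dark, would match protected wells that are 30% infected and all bright. So I couldn't conclude that.

Dying syncytia lose GFP yet can remain attached, so even normal cell numbers wouldn't reassure me. I'll detect them as nuclear clusters from DAPI alone, validate the cutoffs on hand-marked examples, and report them beside GFP area and cell number. I'll also move fixation to around 20 hours, subject to a pilot.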